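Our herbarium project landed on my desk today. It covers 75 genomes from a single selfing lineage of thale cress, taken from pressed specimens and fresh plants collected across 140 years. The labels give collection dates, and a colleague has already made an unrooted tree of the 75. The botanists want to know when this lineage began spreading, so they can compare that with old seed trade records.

The date they want sits at the root, and nothing I have tells me where the root is. That is the choice to get right.

My habit would be rtt and then node.dating, or TreeTime with rerooting. Both lean on root-to-tip regression, which takes no account of the history these plants share. If it picks the wrong spot, some branches get too much time for their mutations and others too little. That can leave around two to four fits in ten failing diagnostics under a valid clock, whereas fitting root and dates together rarely does. I can't assume those proportions hold for cress, and they say nothing about how many years off I'd be.

So this is my order of work.

1. I'll plot distance against year to explore the signal, without taking a tight line as validation.

2. I'll scale branches to numbers of substitutions and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater would do too, provided they search for the root.

3. In DiagnoDating, I'll simulate substitutions along the fitted tree and compare four summaries with my data: mean branch length, its variance, the longest branch and the proportion of length on internal branches. I'll adjust for false discovery rate.

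4. I'll calculate residuals from posterior trees, since a single best tree makes them look too tidy. For each count l, I'll sample u uniformly from F(l−1) to F(l), with F the cumulative Poisson distribution at mean rate × duration. Each tree gets an Anderson-Darling test of qnorm(u) against N(0,1), and I'll record the median p-value.

5. If anyone's regression-rooted version fails, I'll compare its root with mine first. If mine also fails, I'll look at outlying branches and consider recombination from outcrossing, uneven rates, geographic structure or too little signal.

Clean diagnostics will mean only that I found no conflict with the model.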